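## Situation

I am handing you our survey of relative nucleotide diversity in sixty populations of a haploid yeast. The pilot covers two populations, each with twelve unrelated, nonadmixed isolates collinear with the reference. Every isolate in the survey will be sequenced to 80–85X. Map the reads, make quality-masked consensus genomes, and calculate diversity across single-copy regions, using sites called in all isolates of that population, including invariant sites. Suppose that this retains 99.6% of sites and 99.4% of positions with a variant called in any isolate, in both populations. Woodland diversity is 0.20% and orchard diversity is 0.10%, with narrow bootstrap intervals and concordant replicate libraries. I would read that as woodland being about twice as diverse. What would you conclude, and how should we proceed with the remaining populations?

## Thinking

The main way this comparison could mislead is through the requirement that every isolate be called. Divergent sequence maps less well, so the filter could preferentially discard variable sites. Here it removes 0.4% of all sites and 0.6% of known variable positions, which is a slight enrichment acting on a very small loss. With twelve isolates, a biallelic site contributes at most about 0.55 differences per pair, against a neutral average near 0.33. Even if every lost variant were maximally informative, diversity would shift by only about 1% of its value.

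Variants never called in any isolate escape that accounting. To close a gap of 0.10 percentage points, however, the excluded 0.4% of orchard sequence would need about 25% pairwise diversity, with nothing comparable in woodland. That is implausible for collinear, single-copy regions. At the observed diversity, two isolates differ at only about 0.15 to 0.3 positions per 150-base read.

Sequencing error is no better an explanation. Across roughly ten million sites, assuming a typical yeast genome, the gap amounts to ten thousand extra differences per pair. Haploid consensus calls at 80X should produce far fewer errors, depth is matched, and replicate libraries agree. Including invariant sites also gives the correct denominator.

Sampling could distort the ratio if orchard isolates were clonemates or woodland isolates were admixed, but both possibilities are excluded by the description. Twelve unrelated genomes are ordinarily adequate for average pairwise diversity, and the narrow intervals are consistent with that.

Scaling up does not compound the missing data, because sites are filtered within each population. Adding fifty-eight populations therefore takes nothing from the sites retained in any one of them. The two pilot masks must already share at least 99.2% of sites, so essentially the same sequence is being compared, and the remaining isolates will have the same depth.

It can be concluded with high confidence that this woodland population has about twice the nucleotide diversity of this orchard population across single-copy regions. The remaining populations should go through the same pipeline unchanged.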